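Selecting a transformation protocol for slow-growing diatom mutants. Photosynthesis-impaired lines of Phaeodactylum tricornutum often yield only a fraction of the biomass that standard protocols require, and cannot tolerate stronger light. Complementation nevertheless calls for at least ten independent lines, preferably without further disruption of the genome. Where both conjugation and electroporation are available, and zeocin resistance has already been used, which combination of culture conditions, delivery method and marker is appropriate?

Low-light culture with pre-growth on LB-supplemented agar, conjugation and nourseothricin selection are the best starting combination. Conjugation delivers a replicating episome and usually yields enough colonies to allow scaling down, whereas conventional electroporation needs more cells and relies on random integration.

1. Grow several shallow, nutrient-replete cultures at 18 to 20°C under the tolerated irradiance, and pool them while still dividing. Glycerol at about 50 mM is worth testing in axenic cultures, although severely impaired mutants may benefit little.
2. Provided bacterial numbers are low, pre-grow for four days on ½×L1 agar with 5% LB. In wild type, this roughly doubles both harvest and exconjugants per cell without extra light. Mutants may respond differently, so run a plain ½×L1 plate alongside.
3. Aim for 10⁸ cells per mating. With fewer, reduce donor volume and plate area proportionally to preserve cell contact.
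4. Mate on well-dried ½×L1 with 5% LB for 90 minutes at 30°C in darkness, then allow two to four days' recovery in low light.
5. Select on 100 to 200 µg/mL nourseothricin, confirmed by a kill curve on the mutant, allowing three to six weeks.
6. Pick about twenty colonies across separate matings, since colonies from one can be siblings. Ten productive small matings guarantee ten independent lines.

Include an empty-vector control and a wild-type mating. If Cas9 remains in the mutant, silently alter the guide target in the complementing gene.

Blasticidin S, at roughly 4 to 8 µg/mL on reduced-salinity agar, is a good alternative marker. Electroporation is preferable when lines must remain stable without selection.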